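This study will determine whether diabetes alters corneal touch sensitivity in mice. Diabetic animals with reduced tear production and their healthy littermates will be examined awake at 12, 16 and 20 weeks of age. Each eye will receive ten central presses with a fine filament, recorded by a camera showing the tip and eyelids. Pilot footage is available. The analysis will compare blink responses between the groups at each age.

Blinks during pressure and blinks just after release can change in opposite directions. Pooling them can therefore make a less responsive cornea appear hypersensitive. This is known only from limited evidence in rats soon after tear gland excision, so we will keep the two apart and test whether it applies to these mice.

**Calibration.** Blinded review of the pilot footage will fix the hold time and release window, beginning from unvalidated values of one second and half a second. The window must rarely capture spontaneous blinks. We will confirm that littermates respond to approximately half the presses.

**Scoring.** A masked observer will mark the contact and lift-off frames of every application. We will not use a fixed period from contact, because its contents would vary with hold time. Closure beginning between the marks, including closure that dislodges the filament, will be a pressure blink. New closure beginning in the release window will be a release blink. Applications will be coded as pressure only, release only, both or neither.

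**Outcomes.** For an eye with N valid applications, the primary outcome will be 100 × (pressure only + both) / N. Secondary outcomes will be the release-only score, 100 × release only / N, and the combined score, which is the sum of the two. All three will be reported at each age, with eyes grouped by animal and responses compared against unstimulated windows of equal duration.

**Interpretation.** Conclusions about sensitivity will rest on the primary outcome. A lower primary score with a higher combined score will be reported as reduced pressure responses with increased release blinking, without attributing the latter to pain or artifact. Any association with epithelial nerve density will be treated as correlational. Spontaneous blink rates and capsaicin responses will not serve as validation, since they can increase while pressure responses decline. If release blinks are rare, we will state that separating them made little difference.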